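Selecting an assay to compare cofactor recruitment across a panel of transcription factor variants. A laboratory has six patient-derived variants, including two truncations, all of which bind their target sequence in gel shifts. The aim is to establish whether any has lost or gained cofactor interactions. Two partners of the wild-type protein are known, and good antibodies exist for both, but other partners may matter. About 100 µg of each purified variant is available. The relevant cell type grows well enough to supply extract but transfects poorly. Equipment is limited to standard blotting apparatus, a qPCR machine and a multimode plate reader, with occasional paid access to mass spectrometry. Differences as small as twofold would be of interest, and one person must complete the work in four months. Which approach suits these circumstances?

An immobilized DNA template pulldown suits this best, with quantitative blots for the known partners and one batch of mass spectrometry for discovery. It needs no transfection and takes advantage of every variant still binding DNA.

- Spend the first month optimizing, beginning with wild type. Start with 5 pmol of biotinylated DNA and 200 µg of nuclear extract, washing away unbound factor before adding extract. Include no-factor and mutated-site controls. Titrate each protein from about 0.06 to 2 µg in twofold steps, blotting for both partners. Excess factor can sometimes reduce recovery despite the wash, so an overloaded variant could mimic a lost interaction.
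- In the second month, blot the panel using four independent extracts. Twofold differences require linear detection, so run a dilution series and normalize to bound factor. Use a shared tag or an epitope both truncations retain, and match bound factor where no protein is past its recruitment peak, even if inputs differ. Check differences at neighboring doses.
- Next, submit triplicates scaled up about fivefold. Six variants, wild type and a no-factor control make 24 samples, and total use stays under about 25 µg per variant at working inputs up to 1 µg. Reserve the final month for confirming hits.

If that is too expensive, submit fewer variants and keep the replicates, accepting that normal blots don't exclude other changes.

An ELISA-style version on streptavidin plates is better for resolving borderline differences in the known partners, since replication is easy. TurboID becomes worthwhile only if transient interactions in cells are essential and lentiviral delivery is available.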